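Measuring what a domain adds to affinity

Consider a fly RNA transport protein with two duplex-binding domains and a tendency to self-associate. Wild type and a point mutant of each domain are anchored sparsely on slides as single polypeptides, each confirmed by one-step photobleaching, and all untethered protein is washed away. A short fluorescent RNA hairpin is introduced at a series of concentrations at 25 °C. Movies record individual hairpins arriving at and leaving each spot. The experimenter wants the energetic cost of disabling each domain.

Fit the occupancy of each variant against RNA concentration to obtain its Kd, and compare those constants directly. The appropriate model is f = [RNA]/(Kd + [RNA]), where f is the fraction of time that a protein holds a hairpin.

Such a comparison needs more care when a self-associating protein is titrated in solution, as in a gel shift. There, a mutant with a disabled domain can gather into multimers on the RNA, and its complexes must be sized across concentrations before its Kd is interpreted. In the present design, every protein is fixed alone and none remains in solution to join it. Wild type and mutants all bind as single molecules, so a sizing series would add nothing.

To carry out the fit, first divide each trace into bound and unbound intervals, applying the same criteria to all variants. Use protein-free areas to estimate nonspecific sticking, and check at a lower laser power that bleaching of the RNA dye is not cutting events short. Next, calculate the fraction of time bound among active molecules at each RNA concentration. Because so little protein is present, free RNA is effectively equal to added RNA. Fit each independent slide separately, using concentrations on both sides of half occupancy. If the dwell times follow single exponentials, confirm that koff/kon agrees with the fitted constant.

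Finally, compute ΔΔG = RT ln[Kd(mutant)/Kd(wild type)], taking RT as 2.48 kJ/mol, and estimate its uncertainty from the variation between slides. Each factor of ten in Kd represents about 5.7 kJ/mol. The result measures what the disabled contacts contribute to binding by one tethered protein under the imaging conditions.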